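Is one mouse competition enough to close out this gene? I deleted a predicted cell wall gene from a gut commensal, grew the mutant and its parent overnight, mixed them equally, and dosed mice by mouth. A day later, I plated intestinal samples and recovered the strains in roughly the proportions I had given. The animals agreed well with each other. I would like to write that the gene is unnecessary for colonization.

Not yet. Some wall mutants are misshapen while growing but normal in stationary phase, so overnight inocula can make a defect of tens of fold appear smaller than twofold. Growth inside the mouse may not expose it.

Run two arms at matched viable doses, one with both strains stationary and one with both exponential. Divide each animal's recovered mutant-to-parent ratio by its inoculum's plated ratio, and compare the logarithms between arms. Conclude that the gene contributes little here only if both indices are near one. Evidence for this masking is narrow, so image both phases to judge your own risk.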